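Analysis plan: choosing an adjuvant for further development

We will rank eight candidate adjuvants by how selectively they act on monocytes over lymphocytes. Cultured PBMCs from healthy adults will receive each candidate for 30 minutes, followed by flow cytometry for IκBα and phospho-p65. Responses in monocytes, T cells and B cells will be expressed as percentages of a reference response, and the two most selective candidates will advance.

The ranking depends chiefly on the denominators. T and B cells will be scaled to 50 nM PMA without ionomycin, and monocytes to 100 ng/mL ultrapure LPS, each applied for 30 minutes at 37°C.

A shared reference would distort selectivity. Under these conditions PMA activates NF-κB in practically all T and B cells but has no robust effect in monocytes, so dividing by the monocyte PMA response would inflate their scores and magnify noise. Using LPS throughout would do the same to lymphocytes, which it does not activate at this time point.

For each donor and lineage, we will calculate from median phospho-p65 fluorescence:

Score = 100 × (candidate − vehicle) / (reference − vehicle).

IκBα loss will be scored in the same way as corroboration. A lineage will be excluded from a run only if its assigned reference fails, so weak monocyte signals in the PMA tube will not disqualify a donor.

Selectivity will be the monocyte score minus the larger lymphocyte score. We will advance the two candidates with the highest median selectivity across donors.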